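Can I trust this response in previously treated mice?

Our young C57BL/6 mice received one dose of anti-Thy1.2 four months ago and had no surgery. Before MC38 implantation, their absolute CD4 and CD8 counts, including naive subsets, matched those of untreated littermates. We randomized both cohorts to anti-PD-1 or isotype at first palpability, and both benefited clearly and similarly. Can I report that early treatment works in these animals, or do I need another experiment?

Your T-cell counts were normal at implantation, including the naive cells. That fits recovery through an intact thymus, and it means you compared two T-cell-replete cohorts.

Similar responses can mislead when one cohort remains severely lymphopenic, as after depletion plus thymectomy. A few functional T cells may control just-palpable MC38, hiding a weakness that matters against harder tumors. That situation calls for piloting several sizes, including 100–200 mm³, and possibly giving chemoradiotherapy first if antibody alone cannot distinguish the hosts. Your animals have no such shortage to hide, so go ahead with the ordinary interpretation.

Analyze log tumor volume with a mixed model that accounts for repeated measurements of each mouse. Give the anti-PD-1 effect in each cohort and the cohort × treatment × time interaction, all with confidence intervals. A nonsignificant interaction alone does not establish equivalence.

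Report that early treatment worked after T-cell recovery, and include the counts and starting volumes. Experience with bigger MC38 tumors is mixed between labs, so test those yourself if you ever extend the claim to advanced disease.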